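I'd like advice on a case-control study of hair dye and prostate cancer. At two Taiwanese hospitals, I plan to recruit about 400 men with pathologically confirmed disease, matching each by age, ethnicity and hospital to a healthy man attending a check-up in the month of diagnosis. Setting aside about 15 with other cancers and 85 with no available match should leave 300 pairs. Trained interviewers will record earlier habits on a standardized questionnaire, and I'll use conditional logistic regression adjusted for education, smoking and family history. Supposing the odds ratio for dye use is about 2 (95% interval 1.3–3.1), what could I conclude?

We lose 100 of 400 patients, so let's ask whether that could manufacture an odds ratio of 2. The 85 unmatched men drop out because of their age, ethnicity or hospital, and will probably be mostly older men who seldom attend check-ups. Their dye habits may well differ, but we compare each retained case with a control sharing those characteristics. Bias requires retention to depend on dye use within those strata. Roughly, if 30% of retained cases used dye against 18% of controls, we would need almost no users among the excluded men, and age-matched controls for them who still dyed at the usual rate, to approach the null. That is implausible. We mainly lose precision and some generalisability.

Next, we consider whether check-up attenders represent the population producing the cases. They may be wealthier and more health-conscious, but they would need about half the odds of dyeing, after adjustment for education and smoking, to explain everything. A modest shift in either direction is likelier. Similarly, recall alone would require controls to omit around 40% of their use while cases reported all of it, which is a lot for such a memorable habit.

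We could therefore conclude that earlier dye use is associated with about twice the odds of prostate cancer among men like those matched, with the data compatible with a modest to threefold increase. The exclusions don't undermine that reading. We should describe the unmatched men and report an adjusted association, which supports but does not establish causation.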